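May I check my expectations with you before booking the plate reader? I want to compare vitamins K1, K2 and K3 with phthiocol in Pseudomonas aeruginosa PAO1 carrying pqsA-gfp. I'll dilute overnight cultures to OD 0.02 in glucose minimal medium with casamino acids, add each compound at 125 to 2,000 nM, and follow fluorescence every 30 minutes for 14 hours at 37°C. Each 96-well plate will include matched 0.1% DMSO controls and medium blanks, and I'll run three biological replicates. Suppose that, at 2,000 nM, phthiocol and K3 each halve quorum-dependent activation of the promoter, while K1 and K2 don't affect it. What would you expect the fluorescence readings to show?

The reporter should stay dim at low density, then brighten as the cells accumulate the quinolone signals that activate PqsR. Could the compounds lower the reading by some other route? Naphthoquinones absorb light, but an extinction coefficient of a few thousand at 2 µM gives an absorbance of roughly 0.01 at most, which is nowhere near enough to halve a signal. K3 can also redox cycle, but 2 µM is far below what should slow P. aeruginosa, so the treated and DMSO wells should grow alike. Fluorescence should therefore follow promoter activity.

I'd expect all the curves to start together near baseline and separate after a few hours, with the clearest gap around late exponential to early stationary phase. K1 and K2 should overlap the DMSO curve throughout. Phthiocol and K3 should approach that curve at the lower doses, and at 2,000 nM each should give about half the control's rise in fluorescence above the uninduced baseline.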